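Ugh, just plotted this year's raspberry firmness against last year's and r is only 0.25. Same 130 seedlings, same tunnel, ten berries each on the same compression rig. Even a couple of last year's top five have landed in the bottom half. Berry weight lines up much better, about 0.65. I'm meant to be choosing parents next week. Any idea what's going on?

Most likely, ripeness and picking conditions are swamping the genetic differences. Raspberries soften very quickly as they ripen or warm up, and ten berries from one pick all share that day's conditions. Compression of a hollow fruit also reflects its size and cavity. The weight correlation argues against a big labelling error, and at 0.25 you'd expect some of the top five to tumble.

Plot each year's readings against picking date, time of day and berry weight, then adjust for whichever matter. If the correlation improves, you've found part of the problem. Also compare the means of odd and even berries within each sample. Poor agreement points to berry variation or the rig, while good agreement points to the day or season.

For next week, rank on both years together, ideally as BLUPs, or otherwise as averaged standardised scores. Drop the consistently soft seedlings and spread your crosses over eight to ten that did well twice, favouring good families.

If there's still fruit, retest the best 20 on three picks, at the stage when berries just release from the plug and at one temperature. Hold a punnet of each cold for three days and score collapse and leakage too. If cropping has finished, make extra crosses and let the retest decide which families you plant out.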